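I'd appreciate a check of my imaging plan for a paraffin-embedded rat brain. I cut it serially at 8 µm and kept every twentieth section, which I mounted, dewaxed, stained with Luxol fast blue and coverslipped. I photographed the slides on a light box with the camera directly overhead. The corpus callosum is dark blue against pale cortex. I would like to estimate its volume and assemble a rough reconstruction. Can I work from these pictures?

A quick verdict that paraffin specimens need angled lighting would have you retaking perfectly usable pictures. That concern applies when you photograph the block itself, where deeper tissue is visible through the wax. In that setting, you use a polarizer near Brewster's angle and move the lamp a few degrees off exact alignment to recover contrast, stopping before deeper structures reappear.

You photographed thin, dewaxed sections on glass. No tissue lies beneath them, and the stain supplies the contrast, so carry on with your overhead images.

1. Confirm that exposure and magnification were constant, and calibrate with a scale at slide height.
2. Divide each image by a blank light-box image to correct uneven illumination.
3. Trace the corpus callosum using consistent anatomical limits, flagging folds and tears.
4. Multiply the summed areas by the sampling interval, which is 20 × 8 µm, or 0.16 mm.
5. Align neighboring sections for the reconstruction and inspect it for jumps.

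Report the result as the volume of processed tissue, since dehydration and embedding shrink the brain.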